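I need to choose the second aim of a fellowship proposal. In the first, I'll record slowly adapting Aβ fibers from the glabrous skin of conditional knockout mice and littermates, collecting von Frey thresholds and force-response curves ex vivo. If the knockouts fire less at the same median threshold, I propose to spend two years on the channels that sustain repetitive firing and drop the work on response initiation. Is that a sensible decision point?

Dropping the initiation work assumes that threshold is preserved, and equal filament medians won't show that. Mouse fibers can lose firing while the medians stay put, and a stepped set of forces can assign the same value to different thresholds. The concern is built on few recordings, with no direct comparison of methods behind it, but you should base this decision on a continuous force ramp. That method detects elevated thresholds in glabrous Aβ fibers like yours.

Write the first aim this way:

1. State the smallest threshold change that would justify studying initiation.
2. For slowly adapting units conducting above 10 m/s, deliver a feedback-controlled 0–100 mN ramp lasting 10 seconds through a flat 0.8 mm tip.
3. Record force at the first spike, and estimate the genotype difference with a confidence interval.
4. Collect the force-response curves in their own trials.

Commit the second aim to repetitive firing if output falls and the interval excludes your stated change. Otherwise, keep the initiation experiments in the proposal.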